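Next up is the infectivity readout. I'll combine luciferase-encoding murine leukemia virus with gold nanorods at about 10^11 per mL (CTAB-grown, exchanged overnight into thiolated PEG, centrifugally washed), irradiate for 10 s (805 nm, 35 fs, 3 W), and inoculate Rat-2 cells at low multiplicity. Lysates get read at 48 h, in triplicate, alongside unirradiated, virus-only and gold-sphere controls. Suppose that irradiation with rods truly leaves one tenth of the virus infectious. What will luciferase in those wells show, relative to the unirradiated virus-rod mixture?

Luciferase should be about 10% of that from the unirradiated virus-rod mixture after background subtraction, a drop of roughly one log.

At low multiplicity, nearly every transduced cell receives a single infectious particle. The signal at 48 h is therefore proportional to the infectious input, and one tenth as much viable virus gives one tenth as much light.

The reading would fall further if material carried over with the inoculum harmed the Rat-2 cells. Free CTAB is the plausible culprit, but overnight PEG exchange and washing remove most of it, and the inoculum is then diluted into medium. The rods amount to roughly tens of micrograms of gold per mL before that dilution, a level at which PEG-coated gold is generally well tolerated. The unirradiated mixture also carries the same rods and residue, so their effect cancels in the ratio. Irradiation may reshape some rods, but washed particles offer little toxic material to release, and short-lived radicals will be gone before inoculation. The tenfold drop can be read as lost infectivity.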